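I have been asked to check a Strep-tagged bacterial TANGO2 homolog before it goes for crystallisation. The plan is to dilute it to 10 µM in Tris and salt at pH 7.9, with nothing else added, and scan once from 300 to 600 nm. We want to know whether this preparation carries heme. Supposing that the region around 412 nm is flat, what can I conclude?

A negative from one early reading makes me uneasy, because an unfinished process looks like one that will never happen. This family invites that mistake. Mixed with ferric hemin, a homolog can take over four hours to develop its Soret peak, although dithiothreitol brings it on sooner and more strongly.

But that error needs a reaction to be under way, and I am supplying no hemin. Any heme in this sample came through the purification with the protein, and would already absorb strongly. Waiting cannot fill empty sites when there is nothing to fill them with.

So I will blank against buffer, take the single scan, and use the 280 nm reading to confirm the protein concentration. If the Soret region is flat, I will write that this preparation contains no detectable heme, making no claim about what it could bind, and send it on.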